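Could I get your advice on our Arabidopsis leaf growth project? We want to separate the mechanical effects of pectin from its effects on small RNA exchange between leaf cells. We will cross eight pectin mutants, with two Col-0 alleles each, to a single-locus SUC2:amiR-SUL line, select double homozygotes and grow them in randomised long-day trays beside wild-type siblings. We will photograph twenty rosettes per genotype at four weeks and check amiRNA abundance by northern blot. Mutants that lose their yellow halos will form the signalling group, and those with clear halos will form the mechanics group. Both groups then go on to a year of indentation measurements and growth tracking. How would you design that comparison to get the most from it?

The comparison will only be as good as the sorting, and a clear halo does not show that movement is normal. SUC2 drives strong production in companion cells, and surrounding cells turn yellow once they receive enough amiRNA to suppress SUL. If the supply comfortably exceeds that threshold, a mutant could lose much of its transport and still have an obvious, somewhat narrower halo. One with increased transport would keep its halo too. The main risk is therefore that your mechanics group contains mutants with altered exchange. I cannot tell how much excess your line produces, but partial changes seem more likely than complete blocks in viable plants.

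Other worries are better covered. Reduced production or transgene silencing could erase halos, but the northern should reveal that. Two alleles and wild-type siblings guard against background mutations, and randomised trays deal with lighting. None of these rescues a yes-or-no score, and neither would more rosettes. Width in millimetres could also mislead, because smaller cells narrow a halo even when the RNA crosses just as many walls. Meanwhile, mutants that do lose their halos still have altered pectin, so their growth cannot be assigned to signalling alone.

Finer scoring would help only if the halo depends on the connections you care about, so it is worth tracing which walls the RNA has to cross. From companion cells it can enter sieve elements and be delivered along the veins of young leaves. Exchange between epidermis and mesophyll is never required. Those layers divide separately and are joined by plasmodesmata built through existing walls, a process that altered pectin might disturb. Even a halo of normal width could therefore conceal a relevant defect.

Before committing the year, I would express amiR-SUL from the epidermal ATML1 promoter and cross one clearly bleached, fertile, single-locus line to the panel. Since most chlorophyll lies in the mesophyll, bleaching then requires movement between layers. Keep the northerns, and include wild types with one and two reporter copies to see whether the score registers a change in supply. Use the bleached fraction of each rosette as a graded measure, and relate growth to that and stiffness together across the eight genes.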